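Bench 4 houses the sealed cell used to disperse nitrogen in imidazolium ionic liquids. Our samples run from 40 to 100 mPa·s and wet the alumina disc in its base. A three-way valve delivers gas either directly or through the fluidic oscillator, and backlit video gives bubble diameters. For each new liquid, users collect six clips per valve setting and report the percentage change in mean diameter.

1. Fit a clean, dry disc, and isolate the cell while tuning. Oscillation can leave later steady bubbles about 25–45% smaller, probably by drawing liquid into the pores.
2. Once size settles, film all six steady clips before admitting any oscillating gas. This matters most, because alternating settings or priming with pulses lowers the baseline and hides part of the benefit.
3. Space those clips over as long as the oscillatory set will take, since they supply your drift estimate.
4. Turn the valve, match mean outlet flow so that throughput cannot explain the change, and film six clips after settling.
5. Report 100 × (1 − O/S), where O and S are the oscillatory and initial steady number-mean diameters. Trust it only if S − O clearly exceeds projected drift.
6. Before repeating, drain, wash and dry the cell and disc, and verify the original baseline. Resting is unreliable because the change lasts half an hour or perhaps until drying. Its duration is poorly established, so log any later steady clips separately by elapsed time.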